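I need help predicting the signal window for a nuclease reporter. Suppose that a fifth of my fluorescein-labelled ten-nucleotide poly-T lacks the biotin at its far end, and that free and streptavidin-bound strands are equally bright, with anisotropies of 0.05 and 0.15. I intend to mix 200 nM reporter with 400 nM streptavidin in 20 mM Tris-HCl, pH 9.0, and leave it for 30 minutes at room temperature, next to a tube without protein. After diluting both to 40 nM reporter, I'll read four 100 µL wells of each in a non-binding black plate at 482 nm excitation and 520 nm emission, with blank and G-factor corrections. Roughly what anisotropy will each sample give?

Let's start by counting binding partners. We have 160 nM biotinylated reporter against 400 nM streptavidin, which supplies up to 1,600 nM sites if counted as tetramer, and still an excess if counted as monomer. Even with a conservative association rate of roughly a million per molar per second, binding takes seconds, against our 30-minute wait. Streptavidin holds biotin well at pH 9, and dissociation takes hours or longer. After fivefold dilution we remain far above the dissociation constant, so essentially every biotinylated strand stays bound.

Could concentration or brightness distort the comparison? Anisotropy is an intensity ratio, so we would need appreciable background, detector saturation or reabsorption. At 40 nM, with an extinction coefficient of roughly 80,000 per molar per centimetre and a 0.3 cm path, absorbance is about 0.001, far too low for reabsorption. Fluorescein is bright at pH 9, so we should be well above the blank, and ordinary gain adjustment avoids saturation. Both samples also have the same concentration and brightness, leaving no meaningful mismatch.

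Since the two species are equally bright, we can weight their anisotropies by their fractions. We expect about 0.05 without protein and 0.8 × 0.15 + 0.2 × 0.05, or about 0.13, with streptavidin. Our window is therefore about 0.08, with the unbiotinylated strands costing a fifth of the ideal 0.10.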